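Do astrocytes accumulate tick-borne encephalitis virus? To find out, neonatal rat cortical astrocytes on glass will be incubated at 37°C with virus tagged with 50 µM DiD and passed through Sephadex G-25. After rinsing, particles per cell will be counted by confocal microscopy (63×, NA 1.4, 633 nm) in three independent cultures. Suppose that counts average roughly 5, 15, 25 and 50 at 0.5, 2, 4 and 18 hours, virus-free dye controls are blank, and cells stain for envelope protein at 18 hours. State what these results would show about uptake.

Let's start with where a spot could be. Astrocyte margins are thinner than our roughly 0.7 µm axial resolution, so surface particles can look internal, and that contribution needn't cancel between time points. But for attachment to explain the whole rise, particles would have to remain outside for hours at 37°C. Bound flaviviruses generally enter within minutes to tens of minutes, and astrocytes endocytose actively, so surface particles should matter mainly in the earliest count.

Next we ask what the dye control lacks besides virus. Its blankness argues against dye aggregates, but it contains none of the cell-derived vesicles that could take up DiD and pass through G-25 alongside virions. Depending on stock purity, these could inflate our counts. Envelope staining independently shows that viral material is present, however, making a wholly nonviral explanation unlikely.

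We would read the results as progressive accumulation, most plausibly by uptake, with cell-associated spots rising tenfold. Net gain slows from about five to seven spots per hour initially to about two after four hours. These are not absolute virion counts, since one endosome can hold several particles and dye can outlast them, and they do not establish that the cells release infectious virus.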